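When you grow neural stem cells from fluid removed during neuroendoscopic lavage of preterm infants with grade IV intraventricular haemorrhage, the first bloody cerebrospinal fluid (CSF), drawn before irrigation, gives cultures richer in CD133-positive cells than the lavage does. At passage 3, expect roughly two thirds of cells to be positive from the first draw and about a quarter from lavage. Culturing the plentiful lavage instead therefore costs over half your purity, and pooling the two would probably lower it too.

The cells probably come from the ruptured ventral germinal zone, but why the first draw does better is unknown. Shed cells may accumulate in standing CSF and leave with it, or lavage cultures may suffer from sparser seeding or exposure to Ringer's solution. Either way, culture the first draw alone. Separating it is cheap, so do the same in milder haemorrhage, where the advantage is not established.

One way to grow the cells is to centrifuge at 370 × g for 10 minutes and plate the pellet on Matrigel or poly-L-ornithine/laminin. Use DMEM/F12 with 1% N2, 1× B27, 0.1 mM nonessential amino acids, antibiotics, 2 µg/mL heparin, 20 ng/mL each of EGF and FGF, and 10 ng/mL LIF. Change the medium at 24–48 hours, and seed later passages at 12,000 cells/cm².

First-draw cultures from these preterm infants double about every four days and keep a similar CD133-positive fraction at passage 7. They lack CD45, and most cells express SOX2 and nestin. Magnetic CD133 sorting is one option if you need higher purity.

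Lavage also yields stem-like cells, and which fraction supplies more in total is not established. If you need extra cells, plate both fractions from your first few donors separately at the same density of live nucleated cells. Compare the percentage and total number of CD133-positive cells at passage 3, scaling counts to each whole fraction and allowing for cells discarded at passaging. If lavage supplies many, keep it as a separate culture, try sorting it if needed, and confirm SOX2, nestin and differentiation before use.

Including every fraction is still right when you are counting all the cells or blood removed. If the first draw is lost or already mixed, culture what you have.

Before the operation, ask the surgeon to collect the first CSF in its own labelled 50 mL syringe before any irrigation fluid enters, and grow your main culture from that syringe alone.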